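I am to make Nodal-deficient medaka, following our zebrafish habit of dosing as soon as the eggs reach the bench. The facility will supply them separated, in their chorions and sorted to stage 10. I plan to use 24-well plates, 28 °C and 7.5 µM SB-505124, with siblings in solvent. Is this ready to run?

The timing rule comes from another animal, and a start that one species tolerates can kill another. With zebrafish, dosing on arrival usually means dosing during cleavage. Medaka given this drug that early are reported to disintegrate, for unknown reasons.

For that to happen, though, an embryo has to meet the inhibitor before it is a blastula. Stage 10 is already the early blastula, so none of mine will. Dosing on arrival also gets the drug in ahead of gastrulation.

I'll run it as written, adding 0.75 µL of 10 mM stock per mL straight away and leaving it in. At about 45 hours I expect intact embryos with missing somites, severe nervous system defects and often cyclopia.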